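A band near 130 kDa is easily dismissed when the protein sought weighs 32 kDa. Yet claudin-23 from colon cells can migrate there, probably as a complex that withstands detergent. Accepting only the predicted size makes a protein that is present seem absent.

Likewise, requiring unanimous reads from a chromosome before calling a deletion in a single cell erases many real deletions, because misaligned reads can look normal. In both procedures, an apparent absence is produced by an acceptance rule too narrow for real examples.

**Worked case**

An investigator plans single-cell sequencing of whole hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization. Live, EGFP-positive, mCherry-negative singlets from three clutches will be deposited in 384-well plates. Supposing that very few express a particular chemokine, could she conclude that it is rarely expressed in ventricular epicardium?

The mCherry limit corresponds to the size window and the demand for unanimity, since it determines what can be found. Some ventricular epicardial cells in these larvae are weakly mCherry-positive, for no established reason. The plates will lack them and probably over-represent the outflow tract. A chemokine concentrated in the excluded cells would appear rare, so her conclusion could cover only the EGFP-only population.

To address the ventricle, she should first locate double-positive cells in intact hearts, using individual confocal sections to distinguish them from adjacent muscle. She should then remove the outflow tract, sort the confirmed epicardial double-positive population alongside the EGFP-only cells, screen for doublets by sarcomeric expression, and measure the chemokine in both fractions.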